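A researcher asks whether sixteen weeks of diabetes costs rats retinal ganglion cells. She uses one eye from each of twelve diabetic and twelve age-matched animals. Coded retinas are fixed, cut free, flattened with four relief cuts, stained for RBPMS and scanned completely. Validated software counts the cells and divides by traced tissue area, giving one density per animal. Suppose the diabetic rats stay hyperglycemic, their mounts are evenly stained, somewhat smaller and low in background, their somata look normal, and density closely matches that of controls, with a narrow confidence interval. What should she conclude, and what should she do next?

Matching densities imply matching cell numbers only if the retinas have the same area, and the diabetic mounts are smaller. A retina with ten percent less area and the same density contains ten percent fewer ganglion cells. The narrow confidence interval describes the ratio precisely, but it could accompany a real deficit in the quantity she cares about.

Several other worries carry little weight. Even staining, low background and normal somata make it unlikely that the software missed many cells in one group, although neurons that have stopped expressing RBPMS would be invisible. Coverage is harder to dismiss. Does a complete scan of each mount capture the same part of each retina? It captures only what survived dissection. Tissue is most easily lost at the edge, where ganglion cells are sparsest, so if the diabetic mounts are smaller because they lack some periphery, their average density is inflated and could hide real loss. Total counts would err the other way, since cells left in the eye would be scored as dead.

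She cannot yet conclude that the cells were spared, nor that they died. Using the coded scans, she should locate each optic disc, find the largest radius preserved in every mount, and recalculate density within it, excluding relief cuts and keeping one value per animal. She should also inspect the margins, because a smaller but intact retina would suggest poor growth or shrinkage, which can crowd cells too. Lower diabetic density in the shared region would support loss, while a match would say nothing about the excluded periphery.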